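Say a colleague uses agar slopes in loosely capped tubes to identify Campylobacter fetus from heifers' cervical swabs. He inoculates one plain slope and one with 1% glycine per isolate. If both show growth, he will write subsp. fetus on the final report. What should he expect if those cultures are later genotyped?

The customary reading equates growth at 1% with fetus, but venerealis, including intermedius, can grow at that concentration too. Putting the agar in tubes is no safeguard. Genotyping could therefore overturn some reports, although the scant evidence cannot predict how many.

If he is limited to biochemistry, he should check slopes of graded glycine content against genotyped strains of both subspecies. Demanding growth above 1.1% is a starting rule whose benefit remains unproven. For these heifers, he should mark the names as presumptive and have them confirmed genetically.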